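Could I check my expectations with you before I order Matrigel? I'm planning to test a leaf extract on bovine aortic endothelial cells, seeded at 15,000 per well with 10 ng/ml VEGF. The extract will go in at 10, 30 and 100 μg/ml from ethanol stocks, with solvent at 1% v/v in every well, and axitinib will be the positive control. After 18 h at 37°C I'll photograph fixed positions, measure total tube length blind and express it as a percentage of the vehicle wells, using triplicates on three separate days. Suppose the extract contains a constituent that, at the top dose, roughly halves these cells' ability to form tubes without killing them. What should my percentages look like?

Let's walk through what touches the cells. Ethanol at 1% is about 170 mM, enough to nudge endothelial behaviour in either direction, and some will evaporate overnight. But we have it in every well, including our denominator, so a proportional effect divides out. To spoil the comparison, it would have to nearly abolish the vehicle network or strongly change sensitivity to the extract. Neither is likely at this concentration, and we would see a poor network immediately.

Next we have the Matrigel, which carries its own growth factors and supports cords even without added VEGF. That could leave axitinib with only a partial effect. It doesn't dilute our expected result, though, because we have supposed that the constituent halves tube-forming ability itself. The gel could also bind some extract, but our supposition already describes the effect at the dose we add.

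So we should see vehicle at 100% by definition and the 100 μg/ml wells at roughly 50%, with individual days perhaps between 40 and 60%. If we assume a simple dose response with its midpoint at the top dose, we get roughly 75 to 80% at 30 μg/ml and 90% at 10 μg/ml. A steeper curve would put both nearer 100%, and the lowest dose may be indistinguishable from vehicle. Axitinib should fall clearly below vehicle without necessarily reaching zero. We can order the Matrigel and run this as planned.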